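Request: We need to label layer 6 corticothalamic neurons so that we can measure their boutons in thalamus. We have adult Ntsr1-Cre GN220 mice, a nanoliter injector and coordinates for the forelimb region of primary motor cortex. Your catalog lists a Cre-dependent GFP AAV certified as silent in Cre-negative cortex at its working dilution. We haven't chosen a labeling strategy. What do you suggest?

Reply: Leaky expression is what most people ask about, and the certification covers that at the working dilution. Choosing cells by a driver's reputation does raise another issue, because a line can mark different neurons outside the region where it was characterized. In medial prefrontal cortex, some labs' Ntsr1-Cre labeling is mainly corticothalamic layer 6, while it can instead be sparse layer 5a with dense accumbens axons. Work there calls for confirming the line, counterstaining layers and checking both targets.

Your coordinates, though, are in primary motor cortex, where this line's layer 6 corticothalamic pattern is established. Nothing is being extrapolated. Use your mice with the catalog virus, inject the deep layers at the working dilution, allow three to four weeks, and image the thalamic boutons as usual.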